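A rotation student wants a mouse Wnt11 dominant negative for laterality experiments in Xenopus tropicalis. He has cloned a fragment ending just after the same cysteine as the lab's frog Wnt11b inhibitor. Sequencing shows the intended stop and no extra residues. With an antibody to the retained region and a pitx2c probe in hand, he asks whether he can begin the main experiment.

**Does the matching endpoint ensure potency?**
No. Orthologs can differ: cutting 12 residues earlier boosts inhibition by human WNT11 but reduces it for frog Wnt11b. That lone pair cannot predict mouse.

**What should he compare?**
He should inject siblings dorsally with equal mRNA doses of his clone, one about 12 residues shorter, and nearby truncations, alongside full-length ligand and the frog inhibitor.

**How should he choose?**
He should seek good loading-normalized protein abundance relative to full length and more embryos lacking pitx2c. Bilateral expression suggests overactivation and must be counted separately.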